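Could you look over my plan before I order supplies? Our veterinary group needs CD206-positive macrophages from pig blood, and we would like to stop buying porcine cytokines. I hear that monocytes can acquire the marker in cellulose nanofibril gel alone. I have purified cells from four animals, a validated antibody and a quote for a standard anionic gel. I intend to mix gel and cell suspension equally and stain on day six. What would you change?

Your quote says only "anionic", which usually means carboxylated. The group carrying the charge matters: with human monocytes, phosphate makes most cells CD206-positive, carboxylate about half as many, and sulfate little more than background, even at similar stiffness. Order phosphorylated wood nanofibrils at 0.5% w/v, with about 0.84 mmol/g of phosphate.

Mixing equal volumes would halve the solids and soften the gel, so use concentrated additions.

1. Autoclave the gel at 121°C for 15 minutes.
2. Blend one volume of 10× PBS into 19 of gel with a positive-displacement pipette.
3. Add one volume of concentrated cells to 20 of that mixture.
4. Dispense 40–50 µL into 96-well plates, and overlay medium to 200 µL total.
5. Add 100 µL of medium on day three, and measure CD206 and viability on day six.

The evidence covers few human donors and one phosphorylated material, so pigs need a pilot to settle medium and seeding density. Include unstimulated and M-CSF/IL-4 controls from each animal, and compare both positive fraction and intensity before abandoning cytokines.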